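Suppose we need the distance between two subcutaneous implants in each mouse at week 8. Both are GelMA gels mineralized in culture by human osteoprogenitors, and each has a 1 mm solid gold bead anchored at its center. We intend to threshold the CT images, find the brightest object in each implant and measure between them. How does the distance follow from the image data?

First identify what produces the bright voxels, which here is gold. Cultured mineral in GelMA fades within weeks under mouse skin without BMP-2, and that matters when mineral supplies the signal. Gold needs no growth factors and is neither dissolved nor resorbed, so it attenuates just as strongly at week 8. Each bead therefore gives a compact bright cluster whose centroid marks its position. Threshold for metal, convert both centroids to millimeters, and report the distance as √(Δx² + Δy² + Δz²).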